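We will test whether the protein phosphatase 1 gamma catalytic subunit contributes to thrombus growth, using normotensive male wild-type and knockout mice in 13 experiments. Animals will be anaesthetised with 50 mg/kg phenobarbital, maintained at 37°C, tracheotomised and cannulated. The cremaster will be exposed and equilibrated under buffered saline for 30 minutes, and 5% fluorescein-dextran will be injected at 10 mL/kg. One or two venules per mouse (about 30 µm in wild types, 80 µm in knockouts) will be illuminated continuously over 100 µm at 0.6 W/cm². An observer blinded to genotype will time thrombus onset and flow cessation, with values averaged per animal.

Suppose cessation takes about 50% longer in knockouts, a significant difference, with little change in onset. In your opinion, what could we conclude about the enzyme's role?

I'll compare how much thrombus each vessel needs before flow stops. An 80 µm venule is about 2.7 times as wide as a 30 µm one, with seven times the cross-section. Over 100 µm, the lumens hold roughly 500 and 70 picolitres. The illuminated wall available for deposition is only 2.7 times larger, so at equal inward growth speed I would expect occlusion to take roughly 2.7 times as long. The observed factor is only 1.5.

Larger venules also deliver more platelets and differ in shear and light absorption, so I can't use that scaling as a correction. Still, size alone could easily produce the whole delay. Onset mainly reflects local photochemical injury and needs no lumen filling, so similar onset with later cessation is just what I would expect from wider vessels. Blinding cannot remove this difference.

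I would conclude that these data do not establish a role for the enzyme in thrombus growth, or exclude one, because genotype is confounded with diameter. With essentially no overlap in sizes, statistical adjustment won't rescue the comparison. I would repeat it in venules matched for diameter, say 40 to 50 µm, and for wall shear rate, ideally also measuring thrombus growth directly.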